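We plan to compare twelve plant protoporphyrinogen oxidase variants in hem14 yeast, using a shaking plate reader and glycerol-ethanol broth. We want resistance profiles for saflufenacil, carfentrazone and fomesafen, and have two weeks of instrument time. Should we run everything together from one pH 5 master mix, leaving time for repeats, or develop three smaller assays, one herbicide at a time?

The master mix commits three different chemicals to the same conditions. Whenever candidates have different working ranges, that makes some look weaker than they are. Sequence analysts meet this when they feed identically trimmed RNA reads to several assembly programs. Light trimming suits Trinity but costs SOAPdenovo-Trans many genes, probably because it copes worse with residual errors.

Your equivalent of trimming is pH. On agar, saflufenacil is stronger at pH 3 and carfentrazone at pH 6. Splitting the difference is risky, because saflufenacil's uncharged form, probably the one that enters cells, is about fivefold scarcer at pH 5 than at pH 3. If broth behaves similarly, susceptible variants could grow and be scored as resistant.

Take the second route, and optimise pH for each compound. Run wild type first at pH 3 and 6, in twofold steps around 500 µM saflufenacil and 100 µM carfentrazone. Those are agar starting points, where hundreds of times the enzyme IC50 can be needed. Compare variants where wild type is almost fully inhibited, with controls matched for pH and DMSO. Fomesafen can leave yeast growing on plates at 500 µM at either pH. If it does so in your wells, profile it with purified enzyme or whole plants.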